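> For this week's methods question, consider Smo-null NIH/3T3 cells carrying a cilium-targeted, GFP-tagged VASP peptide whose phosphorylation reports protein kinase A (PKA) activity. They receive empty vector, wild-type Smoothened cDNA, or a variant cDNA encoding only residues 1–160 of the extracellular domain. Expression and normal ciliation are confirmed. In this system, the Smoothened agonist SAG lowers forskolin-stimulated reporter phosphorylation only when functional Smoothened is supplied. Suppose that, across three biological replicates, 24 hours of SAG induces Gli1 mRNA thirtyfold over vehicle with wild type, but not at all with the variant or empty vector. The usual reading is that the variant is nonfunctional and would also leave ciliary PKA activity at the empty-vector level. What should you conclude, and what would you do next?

Gli1 induction lies several steps downstream of ciliary PKA, so using one to predict the other assumes that the variant cannot inhibit the kinase while failing at a later step. That assumption could be unsafe for a subtle mutant of the full receptor, which might lower PKA activity too weakly or briefly to drive transcription, though findings on such uncoupling are mixed across labs. The question is whether this fragment has any such route.

From the known architecture of Smoothened, residues 1–160 comprise the signal peptide and much of the extracellular cysteine-rich domain. They include none of the seven transmembrane helices, which form the SAG pocket and support G protein coupling, and none of the cytoplasmic tail that binds and inhibits the PKA catalytic subunit. The product should lie in the secretory pathway or outside the cell, separated from the kinase by a membrane. Partial signaling therefore has no plausible machinery behind it.

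An activity independent of SAG could be missed by a fold change over vehicle, but the same missing parts argue against that. The fragment might conceivably bind sterol or influence a full-length receptor, yet these cells have no endogenous Smoothened for it to act through. The absence of the SAG pocket does mean that the experiment says nothing about whether the isolated domain folds or binds its own ligands, although neither property would amount to signaling.

A technical false negative also fits poorly. Expression and ciliation are confirmed, and thirtyfold induction with wild type across three replicates shows that the drug and pathway work. Finally, the reporter is already known to respond to SAG only when functional Smoothened is supplied, so imaging it would almost certainly repeat the empty-vector result.

The usual reading stands with high confidence. The variant is nonfunctional for Smoothened signaling, and forskolin-stimulated ciliary reporter phosphorylation should remain at the empty-vector level with or without SAG. The next step is to record it as a loss-of-function truncation, describing the PKA outcome as inferred, and move on without a further experiment.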